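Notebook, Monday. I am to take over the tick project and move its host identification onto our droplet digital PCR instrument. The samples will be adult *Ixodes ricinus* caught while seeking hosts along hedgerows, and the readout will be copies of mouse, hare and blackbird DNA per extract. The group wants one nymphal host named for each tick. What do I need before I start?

Normally I would credit any host to the latest meal, but that ignores the meal taken as a larva. With quantitative PCR and reverse line blots, some lab-reared, membrane-fed *I. ricinus* adults show their larval host, even when the nymphal one is missed. If droplets pick it up in my wild ticks, I would misname hosts. The picture changes from lab to lab, so I need evidence from this instrument.

I will obtain adults fed different known blood at each stage, some just molted, and controls never fed the larval type. Larval signal above the controls ends stage assignment. Matching signal in controls sends me to repair contamination or specificity and retest. Hardly any detections leave the question open. Only many nymphal hits with no larval hits let me name nymphal hosts, within the hosts and ages tested.

A labmate asks, "Do we actually know why the older host shows up?"

Not for certain. DNA surviving both molts is the likely reason, though contamination or nonspecific signal could explain some hits. I will run the check and, unless it passes, log "larval or nymphal meal, stage unresolved."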